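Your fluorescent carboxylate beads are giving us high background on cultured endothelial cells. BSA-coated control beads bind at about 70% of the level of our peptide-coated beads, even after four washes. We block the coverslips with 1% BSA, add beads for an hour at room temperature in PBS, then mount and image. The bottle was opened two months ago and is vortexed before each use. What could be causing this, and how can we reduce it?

My best bet is that the beads are sticking nonspecifically because you add them in protein-free PBS. Blocking the coverslip does little to cover exposed polystyrene on the beads, which readily binds cells and matrix. I would work through these causes in order.

1. The beads may be incompletely blocked. If you couple with EDC, quench with 50 to 100 mM ethanolamine or glycine at about pH 8 for 30 minutes. Block both bead types in 1% BSA for an hour and keep it in the binding buffer. Endothelial cells have albumin-binding receptors, so if background persists, try casein and use a scrambled peptide control.

2. Aggregates may be settling and resisting washing. Vortexing often leaves clumps, so bath sonicate for one to two minutes and inspect a diluted drop. Two months open is normally fine if the stock was refrigerated and never frozen.

3. The cells may be retracting and exposing sticky matrix. This happens to live cells in PBS without calcium and magnesium, which also suppresses specific binding if your target is an integrin. Switch to HEPES-buffered HBSS containing both.

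4. The dose or incubation may be excessive. Try fivefold and tenfold fewer beads for 20 to 30 minutes. With live cells, incubating at 4°C limits uptake, although it can also weaken binding.

The quickest way to distinguish these is to look at your existing images. Clusters suggest aggregation, beads between cells suggest exposed matrix or glass, and single beads across the cells suggest surface stickiness or uptake. Then compare your current protocol with blocked, sonicated beads in HBSS with BSA, including a cell-free coverslip.

Also include a well with excess free peptide. If control binding falls but the peptide beads fall with it and show no competition, check coupling efficiency and add a spacer to make the peptide accessible. If background stays high, PEG-coated beads are the best fallback.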